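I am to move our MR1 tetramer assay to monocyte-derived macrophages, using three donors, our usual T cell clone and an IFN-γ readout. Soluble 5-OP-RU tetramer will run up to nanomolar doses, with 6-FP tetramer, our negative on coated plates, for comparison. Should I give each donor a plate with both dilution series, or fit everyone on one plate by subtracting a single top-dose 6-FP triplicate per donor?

The compact layout makes my zero a large dose of something, certified harmless in a different assay. If a reference shares some of the treatment's activity, subtraction removes real signal. Worm researchers meet this with L-glucose: meant to control only for osmolarity, it can reproduce a response to ordinary glucose and make that effect look small.

My L-glucose would be the top-dose 6-FP. Any spots it caused would come off every agonist dose, wiping out the low-dose responses and making macrophages look like poor presenters.

I know that MR1/6-FP, though silent plate-bound, can activate a clone at high concentrations with dendritic cells. That rests on one clone and is unexplained, so for macrophages it is only a suspicion.

I'll run both series, matched from well below 0.1 pM upward, and take background from macrophages and T cells without reagent. For each donor I'll plot 6-FP separately, look for a rise at the top, and choose an unsaturated agonist dose whose control remains at background.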